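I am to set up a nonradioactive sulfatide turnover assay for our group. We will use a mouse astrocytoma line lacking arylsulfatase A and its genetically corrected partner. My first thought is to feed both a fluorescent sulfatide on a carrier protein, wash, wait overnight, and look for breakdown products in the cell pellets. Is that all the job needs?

I need better delivery first. In the deficient line, FuGENE HD leaves three to four times more label associated with cells than the usual albumin does. Each 35 mm dish should get 5 nmol NBD-sulfatide, taken up in 1.5 µL methanol and combined with 1.5 µL FuGENE HD.

Then I need the right sample. With human fibroblasts, products are far more prominent in the chase medium, so my pellets alone might miss most of the signal. I will load with FuGENE HD, measure turnover in the medium, and extract the pellets for comparison.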